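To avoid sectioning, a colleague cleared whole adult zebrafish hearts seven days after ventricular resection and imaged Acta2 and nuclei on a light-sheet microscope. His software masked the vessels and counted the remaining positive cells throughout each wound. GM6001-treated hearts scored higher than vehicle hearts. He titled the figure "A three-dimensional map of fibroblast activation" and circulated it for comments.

The title needs changing, because imaging the entire wound does not establish cell identity. The surplus Acta2+ cells in GM6001-treated resections lack a col1a2 fibroblast reporter. The map can also miss activated fibroblasts, which induce postnb and fn1a/b while acta2 shows no detectable increase. "Interstitial Acta2+ cells of undetermined identity" is defensible, whereas "myofibroblast-like cells" is not.

He should add a fibroblast reporter channel and an endothelial channel, as endocardium can also express col1a2. The comparison needs uninjured hearts and both treatments at three and seven days. After checking antibody penetration in vascular smooth muscle, he can mask vessels and classify some 650 cells per heart in individual optical planes, since projections create false overlap.

Double-positive cells divided by all Acta2+ cells gives the fibroblast share. It should be close to zero, but that expectation rests on a single reporter and inhibitor and deserves a second marker. An activation map should instead show fibroblast density and postnb and fn1a/b expression within those cells.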